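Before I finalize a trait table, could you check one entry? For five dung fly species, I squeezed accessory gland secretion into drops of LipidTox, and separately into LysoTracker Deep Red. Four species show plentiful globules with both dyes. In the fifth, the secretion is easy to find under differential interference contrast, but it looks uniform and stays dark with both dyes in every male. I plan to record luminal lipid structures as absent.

That entry is sound. Negatives need to be held as unknown when dye has had to cross an intact gland wall, which can exclude it in some species. By squeezing the secretion into the stain, you gave it direct contact with the dye. The material is visibly there, both dyes agree with its uniform appearance, and the other flies show that globules survive extrusion.

Record four species as present and the fifth as absent, and continue your analysis. Define absent in the legend as no detectable neutral lipid structures, since polar or finely dispersed lipid remains possible.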